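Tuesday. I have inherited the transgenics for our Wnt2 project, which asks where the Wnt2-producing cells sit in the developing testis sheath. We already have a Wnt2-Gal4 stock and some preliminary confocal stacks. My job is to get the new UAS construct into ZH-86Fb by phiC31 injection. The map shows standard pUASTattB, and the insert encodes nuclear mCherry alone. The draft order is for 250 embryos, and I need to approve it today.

Does a Wnt project need a different backbone? It can when the plasmid encodes the ligand. Untagged Wg, Wnt2, Wnt4, Wnt6 or Wnt10 in pUASTattB can kill injected animals without Gal4, probably because basal hsp70 activity makes enough protein to disturb development. Further injections, dilution and cooling may then get nowhere, so for those inserts I would request flanking gypsy insulators at the outset. Even that varies between labs, since plain pUASTattB has given functional Wg lines, and I would have to check survival against a harmless control.

My insert, however, is just nuclear mCherry. Wnt2 comes into this only as the pattern of the driver, which I will cross in later. Any basal transcription will make a little fluorescent protein and no ligand, so there is no reason to reclone.

I am approving pUASTattB and 250 embryos as drafted. I will keep the usual record of survivors and founders, balance the transformants and check that homozygotes are healthy. Then I will cross to Wnt2-Gal4 and look for red nuclei, with undriven flies for background.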